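A chromatin biologist would naturally take persistent MPP8 binding to mean that HUSH, the silencing complex containing it, is still in place. But MPP8 also sits on the genome independently, and its signal can even grow at sites that HUSH has left.

An immunologist might similarly dismiss helper T cells when an antibody against their marker, CD4, fails to weaken protection against a tumor. With MOPC315 myeloma, the antibody can itself restrain growth, probably because the tumor also bears CD4. In either case, a second bearer of the marker can conceal a real loss.

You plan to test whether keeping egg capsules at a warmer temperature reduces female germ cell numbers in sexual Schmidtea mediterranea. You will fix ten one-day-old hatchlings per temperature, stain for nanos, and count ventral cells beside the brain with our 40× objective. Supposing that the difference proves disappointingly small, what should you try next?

This readout equates one marker with one population. If unresponsive cells share the marker, they hold the total up while the intended cells decline. Read nanos for MPP8 or CD4, and other cells beside the brain for the independent protein or the tumor. You could abandon a real temperature effect.

In ordinary hatchlings, about 60% of anteroventral nanos-positive cells lack piwi-1 and are probably somatic. Female counts are thus inflated roughly 2.5-fold, though male counts are not. If those extra cells ignore temperature, which is unknown, halving the germ cells would lower your total by only a fifth.

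Before adding animals or heat, repeat with nanos and piwi-1 in separate channels, plus DAPI. Avoid switching to klf4l, which finds only about 56% of female germ cells. Verify clear neoblast staining at the relevant depth, then count nuclei enclosed by both signals in single sections. Compare those counts between temperatures, keeping nanos-only cells in their own column.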